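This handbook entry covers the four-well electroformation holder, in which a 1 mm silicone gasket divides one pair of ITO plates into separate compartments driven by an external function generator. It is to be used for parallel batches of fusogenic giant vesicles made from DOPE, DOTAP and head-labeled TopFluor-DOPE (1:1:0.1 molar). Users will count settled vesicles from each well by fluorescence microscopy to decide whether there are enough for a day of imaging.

Vesicle counts from this mixture depend above all on swelling temperature. The uncooled DOPC routine gives none, and adding plasma cleaning and a stronger, faster field produces just a few multivesicular objects that never settle. Dividing the plates into wells does not alter this.

1. Arrange to hold the entire holder at 3 ± 1 °C, starting with your first batch. Cooling is what allows the vesicles to form, although the reason is unsettled.
2. Treat the ITO with nitrogen plasma to give the film a clean surface.
3. Spread 15 µL of lipid at roughly 1 mg/mL for each well, and dry under vacuum for 15 minutes to remove solvent.
4. Fit the gasket and fill with 150 mM sucrose, which will later make the vesicles denser than their surroundings.
5. Bring the holder to temperature and apply AC at a higher frequency and amplitude than for DOPC. Swell for three hours, keeping every well cold. The extra amplitude and time turn a sparse crop into a workable one.
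6. Coat the observation glass with 1 mg/mL avidin for 10 minutes to prepare a surface for the vesicles to rest on.
7. Transfer each batch into osmotically matched glucose over that glass, and leave it for 30 minutes at 20 °C. Matching avoids osmotic stress, and finished vesicles can be imaged without cooling.
8. Count the giant unilamellar vesicles on the bottom, since these are the ones you can use. Include those with bright, ring-like domains and no visible thermal fluctuations, because both features are normal for this preparation.
9. Record the amplitude alongside the count. If there are enough vesicles, keep that setting. If there are too few, repeat the three-hour cold run with the amplitude one step higher.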